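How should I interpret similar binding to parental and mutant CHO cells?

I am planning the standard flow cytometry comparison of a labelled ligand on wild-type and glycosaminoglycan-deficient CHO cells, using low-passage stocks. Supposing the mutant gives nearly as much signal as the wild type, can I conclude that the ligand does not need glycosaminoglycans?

Stain both lines with an antibody to heparan sulfate, using the passage that goes into your binding assay. Allow an hour's recovery from trypsin, gate on live cells with a viability dye, and compare against secondary antibody alone. Look at the whole mutant histogram, since a summary value can conceal a positive subset.

The reason is that a nominally deficient stock can carry cells that make heparan sulfate and become mostly positive within weeks, even at low passage. This is known for one pgsB-618 stock, and others deserve checking. Whatever proportion binds like wild type, you lose that same proportion of the difference in means. A heavily mixed control thus makes a true glycosaminoglycan binder look independent.

A wholly negative mutant beside a positive parent lets you read the assay normally. Otherwise, switch to a verified stock or subclone: distribute 0.5–1 cell per well, verify single colonies by microscopy, stain roughly twenty, and freeze a negative and a positive clone early. Treat similar binding as evidence of independence only once your control has stained negative.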